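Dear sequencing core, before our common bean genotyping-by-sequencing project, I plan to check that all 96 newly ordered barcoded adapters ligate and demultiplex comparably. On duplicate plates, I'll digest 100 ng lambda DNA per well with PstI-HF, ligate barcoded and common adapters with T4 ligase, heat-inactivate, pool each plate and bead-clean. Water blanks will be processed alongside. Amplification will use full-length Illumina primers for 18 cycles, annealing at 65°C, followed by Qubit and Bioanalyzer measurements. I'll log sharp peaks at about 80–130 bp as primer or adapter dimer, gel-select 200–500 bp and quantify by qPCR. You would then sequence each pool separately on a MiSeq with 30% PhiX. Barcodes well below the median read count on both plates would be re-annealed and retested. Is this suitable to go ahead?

A barcode's read count reflects how many amplifiable molecules carry it, so the first question is whether an adapter could score well without joining lambda DNA. Barcoded and common adapters can ligate to each other through their PstI overhangs, and the product would demultiplex normally. However, these dimers should run at roughly 130 bp, well below the gel window. Bead cleaning and size selection should remove most of them, while the water blanks show what forms without inserts. A failed adapter is therefore unlikely to reach the median on dimers alone.

Conversely, good adapters could look poor if lambda supplied too little suitable material. PstI cuts lambda at 28 sites and is unaffected by Dam or Dcm methylation. Allowing for adapter length, a rough estimate is that ten fragments fall within the window. That would be few for genotyping, but 100 ng provides roughly two billion copies of each. Every well receives the same fragments, so size and amplification biases should affect barcodes similarly.

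So few fragments, all beginning with the same restriction remnant, could impair base calling. The varied barcodes and 30% PhiX should provide adequate diversity on a MiSeq. Surviving PstI activity could also recut ligation products, but standard adapters for this method are designed not to restore the site. Inactivating the ligase before pooling prevents adapters from joining DNA from other wells.

Finally, a low count could reflect a pipetting failure rather than a faulty adapter. Requiring a shortfall on both separately sequenced plates makes that explanation less likely, and retesting avoids discarding a good adapter prematurely. A failure affecting all adapters could escape comparison with the median, but would appear as missing insert peaks and poor qPCR yield.

The plan is suitable to go ahead as written. The risk of a misleading result appears low, and confidence is fairly high that it will identify adapters that ligate or demultiplex poorly before any bean samples are committed.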